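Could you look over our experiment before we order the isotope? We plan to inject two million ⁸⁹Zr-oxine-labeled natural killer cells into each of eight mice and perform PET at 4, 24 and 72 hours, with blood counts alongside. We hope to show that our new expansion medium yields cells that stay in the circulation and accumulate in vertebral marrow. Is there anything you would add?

Add deferoxamine, 50 mg/kg intramuscularly, starting 30 minutes before the cells and continuing three times daily through your 72-hour scan. Dying cells spill ⁸⁹Zr into blood and then bone, mimicking exactly the result you hope for. A dead-cell control would only expose this. Deferoxamine gets most of the spilled metal excreted, but must be there early, because bone holds zirconium tightly. It appears to spare live cells, though evidence is limited, so check their label retention against buffer. Leave some mice unchelated for comparison. Should you move to ⁶⁸Ga, use deferiprone instead.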